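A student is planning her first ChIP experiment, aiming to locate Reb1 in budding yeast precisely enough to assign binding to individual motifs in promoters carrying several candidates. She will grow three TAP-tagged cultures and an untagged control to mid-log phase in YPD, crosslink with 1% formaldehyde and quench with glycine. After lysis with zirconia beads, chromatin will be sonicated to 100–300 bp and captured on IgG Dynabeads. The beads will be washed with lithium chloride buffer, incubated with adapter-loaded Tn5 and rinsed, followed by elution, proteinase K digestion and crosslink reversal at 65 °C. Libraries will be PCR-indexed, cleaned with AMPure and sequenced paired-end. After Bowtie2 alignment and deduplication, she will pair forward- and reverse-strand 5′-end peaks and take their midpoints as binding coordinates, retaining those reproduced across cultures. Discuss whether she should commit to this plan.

Let's start with what a read's 5′ end physically represents, because every coordinate depends on it. We want to separate motifs that may lie only tens of bases apart, so those ends need to mark something at a fixed distance from bound Reb1.

The capture itself looks reasonable. Reb1 is abundant and binds DNA directly, so formaldehyde should trap it, and the protein A portion of the TAP tag binds IgG. We might worry about spurious enrichment at highly transcribed genes, but the untagged control helps expose that. Tagmentation on beads is also workable, and the rinse removes spare adapters before elution.

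Now let's draw one captured fragment. Reb1 sits somewhere along 100–300 bp of DNA, and Tn5 inserts wherever it can reach on either side. Those insertions become our read ends. Pairing opposite-strand peaks gives very precise positions in ChIP-exo because lambda exonuclease digests each strand from its 5′ end until the crosslinked protein stops it. Here, nothing trims the DNA to that boundary. Our peaks would instead reflect accessibility, neighbouring nucleosomes and Tn5 sequence preference.

Could averaging rescue us? At a strong, isolated site, the midpoint may land near the right motif, and we might even see a protected footprint. With several candidates, however, the distributions overlap, and a midpoint could fall between two occupied motifs or on an empty one. Paired-end sequencing only locates the insertions more completely. Agreement across cultures would not protect us either, since the same biases recur in each.

I am fairly confident that this plan would identify bound promoters but risks reproducibly assigning Reb1 to the wrong motifs, so she should make one change before committing. We should replace the tagmentation workflow with a ligation-based ChIP-exo library preparation, including on-bead lambda exonuclease digestion before crosslink reversal. We can keep the cultures, control and capture, and apply her peak pairing to the read that marks the exonuclease stop.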